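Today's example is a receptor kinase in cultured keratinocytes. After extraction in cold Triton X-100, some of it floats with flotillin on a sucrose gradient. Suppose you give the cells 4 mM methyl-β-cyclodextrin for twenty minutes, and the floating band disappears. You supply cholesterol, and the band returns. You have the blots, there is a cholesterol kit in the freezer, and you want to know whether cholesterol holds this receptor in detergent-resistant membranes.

Before answering, you need to find out what left the membrane, and that kit sees only one candidate. Cyclodextrin also extracts phosphatidylcholine and sphingolipids. A mild dose can lower their shares and displace a protein while bulk cholesterol looks untouched. Adding cholesterol can still bring the band back, possibly by restoring the order that those other lipids provided.

So set up vehicle, treated, add-back and time-matched recovery dishes beside your gradient dishes, in at least three independent experiments. Wash and homogenize the cells, remove the nuclei, and pellet the membranes without detergent at 100,000 × g for an hour. Assay protein and cholesterol. Blot total receptor and flotillin to tell whether protein moved or was lost.

Now comes the step that matters most. Extract with chloroform and methanol, and quantify phosphatidylcholine and sphingolipids in every condition. Use mass spectrometry, or thin-layer chromatography with standards and linear-range densitometry. Express each lipid per milligram of protein, and calculate its loss as 1 − treated/vehicle. Percentages alone mislead, because removing one class inflates the rest.

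If cholesterol hasn't moved, run the gradients anyway before considering a higher dose. For receptor and flotillin, divide the buoyant signal by the signal in all fractions.

What can you conclude? If only cholesterol fell, and add-back returned both it and the receptor to baseline, cholesterol loss is a supported cause. If other lipids fell or went unmeasured, say that the association was cyclodextrin-sensitive and reversed by cholesterol loading. Excess cholesterol or persistently low levels of other lipids after add-back could mean compensation. To establish cholesterol's role, reduce its synthesis and look for the same shift.

The evidence here is thin, and laboratories differ, with many seeing substantial cholesterol removal. Check which lipids fall in your own keratinocytes.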